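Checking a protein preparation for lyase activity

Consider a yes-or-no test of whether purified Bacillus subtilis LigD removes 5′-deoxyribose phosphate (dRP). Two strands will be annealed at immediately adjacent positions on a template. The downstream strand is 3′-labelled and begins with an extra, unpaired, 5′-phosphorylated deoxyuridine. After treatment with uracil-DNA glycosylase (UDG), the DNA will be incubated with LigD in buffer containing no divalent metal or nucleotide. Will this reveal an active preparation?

The adjacent strands leave no gap, so UDG produces a dangling dRP at an already filled nick. LigD does give a false negative without metal and nucleotide on the one-nucleotide gap made by UDG and APE1, where detectable release depends on filling. Here there is nothing to fill, and it releases dRP without either addition. Mn²⁺ improves release but is unnecessary for detecting it. Use the planned buffer, stabilise remaining dRP with 100 mM fresh NaBH₄ on ice, and read the result by urea-PAGE beside a no-LigD control.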